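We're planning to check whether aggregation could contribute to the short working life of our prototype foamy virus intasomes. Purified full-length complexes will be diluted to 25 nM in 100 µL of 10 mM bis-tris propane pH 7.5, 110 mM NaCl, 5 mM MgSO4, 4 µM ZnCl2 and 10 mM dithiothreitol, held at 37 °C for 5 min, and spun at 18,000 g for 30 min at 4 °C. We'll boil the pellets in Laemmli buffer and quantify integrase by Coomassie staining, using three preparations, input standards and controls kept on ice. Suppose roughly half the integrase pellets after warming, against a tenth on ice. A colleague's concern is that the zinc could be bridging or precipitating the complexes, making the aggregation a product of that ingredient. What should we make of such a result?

Let's put the zinc on the board first. Zinc can bridge proteins through surface histidines and cysteines, and 4 µM is a fortyfold excess over our roughly 100 nM integrase, assuming tetramers. But we also have 10 mM DTT, which besides being a reductant binds zinc tightly and outnumbers it 2,500 to one. We can roughly estimate free zinc at nanomolar or below, whereas bridging through weak surface sites generally needs micromolar levels or more. Five minutes of warming will hardly deplete the DTT, so zinc is an unlikely cause.

Next we have the tube. Our 2.5 pmol of complexes contains roughly 440 ng of integrase, little enough for adsorption to matter, and Laemmli buffer could strip protein from the wall into our pellet sample. To explain the result, though, warming would have to put an extra 180 ng or so on the surface we extract. The cold control meets the same plastic throughout the long spin and yields only about 45 ng, so ordinary sticking is more likely to be background. An unspun warmed tube, emptied and extracted, would measure it. That cold band will be faint by Coomassie, making the exact ratio approximate.

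Could the spin itself bring down soluble complexes? At roughly 10 S, they travel only a fraction of a millimetre, contributing a few percent in both samples. Pelleting half requires much larger particles.

We should therefore read the result as warming-induced aggregation of a substantial share of the intasomes in their reaction buffer, with about 40% more of the input becoming insoluble within five minutes. The zinc concern does not undermine that. Aggregation could well contribute to the short working life, although this experiment does not tell us whether complexes aggregate before or after losing activity.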